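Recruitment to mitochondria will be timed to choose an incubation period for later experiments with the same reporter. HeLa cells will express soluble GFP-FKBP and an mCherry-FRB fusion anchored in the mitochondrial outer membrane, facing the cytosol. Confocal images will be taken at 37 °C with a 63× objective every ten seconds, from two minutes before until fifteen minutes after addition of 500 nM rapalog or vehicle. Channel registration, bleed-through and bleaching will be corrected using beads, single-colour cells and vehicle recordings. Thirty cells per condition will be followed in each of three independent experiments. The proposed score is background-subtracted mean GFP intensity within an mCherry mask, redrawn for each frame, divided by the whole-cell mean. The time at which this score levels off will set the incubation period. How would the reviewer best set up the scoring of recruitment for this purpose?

An incubation period depends on when the recruitment curve flattens, so the score needs to track recruitment over time without necessarily giving the absolute fraction bound. This matters because mitochondria are narrow enough that any confocal mask includes some cytosol. For a given geometry, that contamination reduces the size of the rise, but the score remains approximately linear in the amount recruited and levels off at the same time.

Could the curve flatten or drift for optical reasons? Registration, bleed-through and bleaching each have a suitable control, and dividing by the whole-cell mean removes overall changes in brightness. Some energy transfer from recruited GFP to mCherry is possible, but it follows binding and should mainly alter the height of the plateau. Mitochondrial movement would spoil a fixed mask, whereas this one is redrawn for every frame from a channel that marks the organelle before and after treatment. Extensive clustering could change the ratio by shrinking the mask. However, the cargo is a small soluble reporter with no attachment to another structure, so there is little reason to expect it to rearrange mitochondria within fifteen minutes.

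The biology may make the curve less simple than a single exponential. GFP-FKBP is small enough to enter the nucleus, and its return could add a slow tail after the cytosolic pool has been captured. That tail would be real recruitment of the very reporter to be used later, so it belongs in the measurement. Likewise, a plateau caused by filling the available FRB sites still marks the point beyond which waiting gains nothing. Expression will vary, but ninety treated cells across three experiments should reveal the resulting spread in timing.

Recruitment of a freely diffusing protein is expected to take seconds to minutes, which ten-second sampling over fifteen minutes is very likely to capture well enough. None of these concerns warrants a different measure. The reviewer should keep the score as proposed and choose the time by which the curves of nearly all cells have levelled off in each experiment.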